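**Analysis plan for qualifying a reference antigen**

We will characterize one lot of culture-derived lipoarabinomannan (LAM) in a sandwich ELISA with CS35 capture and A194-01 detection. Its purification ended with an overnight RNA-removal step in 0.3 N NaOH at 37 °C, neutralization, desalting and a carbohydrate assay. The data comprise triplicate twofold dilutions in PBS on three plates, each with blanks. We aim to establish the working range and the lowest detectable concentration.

Antigen preparation can limit this assay when LAM retains its native esters. Succinate on the arabinan termini probably hinders both antibodies, and such material benefits from mild alkaline treatment before titration. This lot, however, has already spent a night in base under conditions sufficient to hydrolyze those esters. A further treatment would have nothing to expose and would risk losing material. We will therefore analyze the existing titrations in the standard way.

For each plate, we will fit a four-parameter logistic curve to absorbance against concentration, using the carbohydrate value measured after desalting. We will inspect the residuals and confirm that the dilutions cover both baseline and plateau. Any series lacking either will be repeated over a wider range.

We will report the EC50 and its variation between plates. The detection limit will be the concentration at which the fitted signal equals the blank mean plus three standard deviations. The working range will comprise the concentrations meeting the laboratory's usual precision and back-calculated accuracy criteria. These values will apply to this lot in buffer.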